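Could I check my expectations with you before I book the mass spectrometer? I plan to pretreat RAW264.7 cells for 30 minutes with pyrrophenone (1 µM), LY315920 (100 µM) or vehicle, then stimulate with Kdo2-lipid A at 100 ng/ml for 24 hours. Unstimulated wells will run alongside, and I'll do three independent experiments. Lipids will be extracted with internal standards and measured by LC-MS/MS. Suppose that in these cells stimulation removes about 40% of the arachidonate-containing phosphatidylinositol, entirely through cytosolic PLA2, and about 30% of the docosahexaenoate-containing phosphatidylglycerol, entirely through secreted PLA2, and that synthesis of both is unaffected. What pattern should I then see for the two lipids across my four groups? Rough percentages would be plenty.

The pattern depends on each inhibitor sparing the other enzyme, and 100 µM LY315920 is a generous dose, so could it reach cytosolic PLA2 too? It binds the calcium-dependent, histidine-based active site of secreted PLA2s, whereas the cytosolic enzyme is a structurally unrelated serine hydrolase. It also enters cells poorly, so substantial crossover is unlikely. Pyrrophenone at 1 µM is an ordinary cellular dose that should block cytosolic PLA2α well and leave the secreted enzymes working. Inhibiting several secreted isoforms wouldn't matter, since you are only distinguishing the two classes.

With synthesis unchanged, each drug should therefore preserve its own enzyme's substrate, perhaps falling a little short if inhibition is incomplete over 24 hours.

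Taking unstimulated cells as 100% for both lipids, stimulation with vehicle should leave about 60% of the arachidonate PI and 70% of the docosahexaenoate PG. With pyrrophenone, expect PI at roughly 90–100% and PG still near 70%. With LY315920, expect PI still near 60% and PG at roughly 90–100%.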